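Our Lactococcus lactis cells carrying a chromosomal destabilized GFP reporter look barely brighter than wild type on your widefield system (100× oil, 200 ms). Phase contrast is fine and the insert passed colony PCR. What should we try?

My best bet is that there is too little mature GFP to see. A single chromosomal copy gives modest expression, and the degradation tag removes much of the protein before it becomes fluorescent. Poor maturation and low pH often make this worse in L. lactis.

I would work through these in order:

- The tag may be too strong for your promoter. Build the same fusion with untagged superfolder GFP, ideally a version already shown to be bright in lactococci. If you need to follow switching off over hours, try the lactococcal ssrA tag with its last three residues changed to LDD. In the related Streptococcus pyogenes, even the usual ASV compromise can leave a single-copy reporter almost invisible, while LDD, often considered stable, stays visible and still decays. L. lactis may differ, so check brightness first, then decay after blocking translation.
- The GFP may be short of oxygen or quenched by acid, since standing cultures provide little air and acidify quickly. Harvest at an OD600 of 0.3 to 0.5, wash into PBS at pH 7.2 to 7.4, and image immediately and after 15 and 30 minutes of shaking. Degradation continues meanwhile, so longer is not necessarily better.
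- Background may be hiding the signal, because M17 fluoresces strongly. Mount washed cells on 1.5% agarose pads made with PBS or defined medium.
- The promoter may be quiet, or the construct faulty. Colony PCR will miss point mutations, so sequence the promoter, ribosome binding site and coding region, and test a known inducing condition.

The quickest check is to image washed, aerated reporter cells beside wild type and any strain with stable GFP. Focus in phase contrast to avoid bleaching, then try 500 ms to 1 s with 2×2 binning, using identical settings throughout. If the positive control is also dim, check the preparation, filters and lamp. If only your reporter is dim and its sequence is correct, RT-qPCR for gfp will help separate weak transcription from a problem with the protein.

Should untagged GFP still be too faint, move the fusion to a multicopy plasmid, or use a luciferase if population averages will do.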